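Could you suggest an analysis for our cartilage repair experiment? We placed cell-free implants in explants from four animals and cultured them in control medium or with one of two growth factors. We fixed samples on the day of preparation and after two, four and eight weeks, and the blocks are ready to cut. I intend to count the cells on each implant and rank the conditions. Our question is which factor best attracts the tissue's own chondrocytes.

Pair every implant count with an erosion grade from the same section. Over weeks of culture, the articular surface breaks down and appears to let chondrocytes escape onto the implant. Your ranking could reward the condition that preserves cartilage worst.

1. Cut vertically through the implant and articular surface, and hide the group labels. Use the day-zero samples to establish how much damage preparation caused.

2. Examine the full length of the surface. A smooth surface scores 0, loss of its thin top layer (the lamina splendens) scores 1, moderate superficial erosion scores 2, and complete surface loss scores 3. Do not substitute proteoglycan or collagen II staining, which can persist despite peeling.

3. Count cells on the implant. None scores 0, one to four scores 1, five to nineteen scores 2, and a confluent layer scores 3. Retain raw numbers for cases in between, and note outgrowth over the cartilage.

4. Tally interior cells separately. Chondrocytes measure about 10–20 µm, so much smaller pores will probably exclude them under any treatment.

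5. Reduce each explant to one summary, and plot both measures by condition and week. Compare counts at similar erosion within each week. Give the unadjusted comparison too, since the factors may themselves change erosion.

6. Interpret the pairs. A higher count with worse erosion points toward release. A lower count with a smoother surface points toward protection and leaves attraction open. A higher count with equal or milder erosion is better evidence of recruitment, though proliferation may contribute. Without overlapping grades, you cannot distinguish attraction from release.

7. Look for peeling and emerging cells by scanning electron microscopy. Before claiming repair, stain for collagen I, since escaped cells can turn fibroblast-like.

Results differ between laboratories, causation is unproven, and matching on erosion is unvalidated. See whether the relationship holds across your four animals.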